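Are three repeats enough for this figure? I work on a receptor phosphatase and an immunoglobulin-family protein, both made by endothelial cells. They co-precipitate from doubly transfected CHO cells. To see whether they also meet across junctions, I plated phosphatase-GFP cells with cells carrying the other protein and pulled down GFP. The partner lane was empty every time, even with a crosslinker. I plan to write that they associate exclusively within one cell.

You need another condition before writing that. The phosphatase may catch a neighbour's partner only when it has partner in its own membrane. Endothelial cells provide that, but your co-culture left it out, so it could fail every time, crosslinked or not.

Give the partner two alternative cytoplasmic tags, V5 and HA, sparing its binding motifs. The crucial dish combines **phosphatase-GFP plus partner-V5 cells with partner-HA cells**. Mix them a day after transfection, culture for two more days and pull down GFP. Probe inputs and eluates for each tag, but judge by HA divided by recovered GFP, because V5 could come from the same cell.

Run your original pairing alongside at matched expression. Include a dish lacking phosphatase, which should be clean. Your signal must also beat two backgrounds: empty-vector neighbours, and the crucial populations grown apart and combined after lysis.

If HA appears only when the phosphatase cells carry partner, that supports a junction-spanning complex needing partner on both sides, though not necessarily direct binding. Nobody knows how common this is. If both pairings stay blank, write "not detected under these conditions".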